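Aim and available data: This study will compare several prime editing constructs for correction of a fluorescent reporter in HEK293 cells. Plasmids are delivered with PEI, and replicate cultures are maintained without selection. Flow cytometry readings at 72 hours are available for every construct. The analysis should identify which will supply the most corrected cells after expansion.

Primary outcome: We will use the stabilized corrected fraction, because the 72-hour value is expected to overstate lasting yield. Corrected cells probably receive the largest reagent dose and consequently die or divide late. Support for this explanation is limited, so the loss will be measured directly.

Time course: Cultures will be read every three days until stable. Retention equals the late fraction divided by the 72-hour fraction. Constructs will be compared on matching days only.

Controls: A decline alone will not count as a fitness cost. Sorted, recovered positives will be combined 1:1 with sorted negatives and, separately, with parental cells, then read every three days for twelve days. Constant mixtures beside a declining original culture will point to delivery. Reporter silencing will be assessed with and without selection for a reporter-linked marker.

Contingencies: Poor retention will prompt a comparison of low-toxicity reagents, ranked by late yield. If necessary, editor and guide will be integrated by piggyBac under continuous selection. CAG will replace CMV, which can perform poorly once integrated. Low editing after a week will trigger an editor expression check before any guide redesign.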